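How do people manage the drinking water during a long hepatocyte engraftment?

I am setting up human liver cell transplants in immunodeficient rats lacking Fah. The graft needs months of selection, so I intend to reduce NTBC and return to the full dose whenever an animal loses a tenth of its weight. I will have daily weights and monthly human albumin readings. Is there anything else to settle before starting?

Settle the rescue dates in advance. These rats can suffer severe liver injury while holding their weight, and reduced NTBC is still lethal if continued. Beginning a week before transplantation, alternate seven days at 0.2 mg/L with four days at 5 mg/L until the experiment ends. Rescue sooner for weight loss or illness, but never later, as nine-day phases can cost half your animals. Support for these timings is limited, and weight-triggered low-dose cycling is untested, so check survival, liver enzymes and fibrosis in a few untransplanted rats first.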